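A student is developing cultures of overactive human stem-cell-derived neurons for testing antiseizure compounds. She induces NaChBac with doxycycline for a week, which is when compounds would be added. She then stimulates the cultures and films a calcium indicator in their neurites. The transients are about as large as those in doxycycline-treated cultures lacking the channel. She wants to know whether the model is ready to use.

Count action potentials against injected current on day seven before testing any compound.

**1. Why are the neurite movies insufficient?**

Calcium entry does not require spikes. With prolonged channel expression, neurite responses can normalise even though firing has almost stopped, probably through slow depolarisations and local compensation. This is known from fly Kenyon cells, and other neurons can be excited by NaChBac, so she must check her own.

**2. How should she make the measurement?**

She should patch some ten cell bodies from each treated group, hold them near −60 mV, and apply one-second pulses rising by 10 pA from −40 pA until controls fire dependably. Only sharp, narrow events count as spikes, while plateaus beyond 100 ms are logged apart. Her fallback is mean evoked ΔF/F across all somata, without discarding unresponsive cells.

**3. Which outcome would justify proceeding?**

She needs more spikes than controls at matching currents. Fewer spikes mean suppression, even with large plateaus, and similar input resistance makes leak an unlikely explanation. She would then need a different manipulation, checked likewise.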